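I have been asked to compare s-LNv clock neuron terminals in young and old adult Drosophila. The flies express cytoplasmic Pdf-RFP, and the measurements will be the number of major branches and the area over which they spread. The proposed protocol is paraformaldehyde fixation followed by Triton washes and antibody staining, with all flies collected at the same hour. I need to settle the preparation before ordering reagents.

My readouts are major branches and spread, both features of the gross arbor. I would need a membrane reporter and fresh, unfixed brains if I were counting thin filopodia, many of which can be absent from view after fixation and staining. Nothing I am scoring depends on those, and fixed tissue with a cytoplasmic label suits overall shape. I will fix heads in 4% paraformaldehyde, pH 7.5, for 50 minutes at room temperature with gentle agitation, then dissect and stain as proposed, using one mounting medium for both ages.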